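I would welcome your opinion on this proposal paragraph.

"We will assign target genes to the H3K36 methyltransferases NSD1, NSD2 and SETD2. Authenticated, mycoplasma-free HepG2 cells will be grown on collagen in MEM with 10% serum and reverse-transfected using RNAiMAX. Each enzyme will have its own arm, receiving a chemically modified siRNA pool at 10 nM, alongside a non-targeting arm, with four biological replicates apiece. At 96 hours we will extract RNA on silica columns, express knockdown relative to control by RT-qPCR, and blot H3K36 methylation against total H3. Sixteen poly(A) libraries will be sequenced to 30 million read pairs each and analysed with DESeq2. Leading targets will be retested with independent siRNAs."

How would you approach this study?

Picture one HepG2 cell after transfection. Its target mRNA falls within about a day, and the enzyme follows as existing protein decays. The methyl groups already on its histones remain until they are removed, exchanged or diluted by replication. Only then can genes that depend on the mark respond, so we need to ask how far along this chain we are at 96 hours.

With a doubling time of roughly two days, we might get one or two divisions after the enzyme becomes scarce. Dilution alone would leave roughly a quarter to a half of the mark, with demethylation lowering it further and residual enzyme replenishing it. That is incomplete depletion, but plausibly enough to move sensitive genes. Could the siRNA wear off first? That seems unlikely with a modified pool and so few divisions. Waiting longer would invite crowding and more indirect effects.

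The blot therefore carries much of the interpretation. If it stayed unchanged, which link would we doubt? We might blame delivery or compensation, but our chain also began with an unmeasured quantity, the starting level of each enzyme. Knockdown relative to control does not report that.

Reasoning cannot tell us those levels. Measurements in HepG2, as yet few, indicate that NSD1 mRNA is barely present, though residual protein or differences between stocks remain possible. Our cell probably has almost no NSD1 to lose, so that arm risks turning off-target changes into a list of supposed targets.

I would check all three enzymes in your untreated stock by raw Ct values and western blot, beside an expressing line, before committing libraries. If NSD1 is undetectable, I would drop its arm and use those four libraries for independent siRNAs against the enzymes that are present.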